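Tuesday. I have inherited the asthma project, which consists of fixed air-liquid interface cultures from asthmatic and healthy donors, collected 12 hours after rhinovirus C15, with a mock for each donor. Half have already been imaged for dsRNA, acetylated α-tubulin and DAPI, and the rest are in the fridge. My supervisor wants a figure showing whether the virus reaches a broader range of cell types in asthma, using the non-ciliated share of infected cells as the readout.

A ciliated cell infected with rhinovirus C can lose its apical tubulin staining within 12 hours and still express FOXJ1. If I go by tufts, such cells will land in my non-ciliated column. Should asthmatic cells lose tufts more readily, I would report a broader host cell range that does not exist. So FOXJ1 has to decide identity, with cilia treated as an outcome.

The existing images cannot settle this. Neither can a normal tubulin blot, since the total barely changes, nor CDHR3, which falls with infection.

I will stain the fridge set with J2 for dsRNA (IgG2a, 1:1000), 2A5 for FOXJ1 (IgG1, 1:200) and DAPI. Two mouse primaries mean I need isotype-specific secondaries. The directly conjugated acetylated tubulin antibody goes on at the end. Tufted and untufted cells in each donor's mock will give me the FOXJ1 cutoff.

I need full-depth stacks, spaced no more than 1 µm apart, and side views to pair each dsRNA signal with the right nucleus. Roughly one infected cell in five may show a peripheral ring with its nucleus shifted upward.

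Then I score. A FOXJ1-positive nucleus means ciliated, tuft or not. An obvious tuft without FOXJ1 means ciliated, with a flag. Having neither means non-ciliated. Untraceable cells get their own list, and tubulin gets its own column: apical, dispersed or absent.

For each donor I will calculate ciliated infected cells over all scorable infected cells, and subtract that from one for the figure. A tuft-only version will show the size of the error.

I should verify the premise, because labs disagree and it rests on few donors. Are tuftless FOXJ1-positive cells commoner among infected cells than among their uninfected neighbors or in mocks? If so, particularly with dispersed tubulin, damage is likelier than immaturity. If many infected cells keep tufts but lack FOXJ1, I must question the marker. Only then will I compare donor groups, noting that shed cells go uncounted.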